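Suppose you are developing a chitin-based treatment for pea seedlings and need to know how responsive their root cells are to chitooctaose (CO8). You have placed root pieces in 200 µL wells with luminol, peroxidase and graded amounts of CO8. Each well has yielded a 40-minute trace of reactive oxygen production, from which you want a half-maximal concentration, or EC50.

Each trace arises from two simultaneous processes: receptors detect CO8, and chitinases cut it into weaker elicitors. If cutting is proportional to concentration, dC/dt = −kC. Integrating and averaging over time T gives a mean surviving fraction of (1 − exp(−kT))/(kT), where k = ln(2)/half-life. For a half-life near 10 minutes, as on Medicago roots, average exposure over 40 minutes is only a third of the dose.

You cannot simply divide the EC50 by three, because the burst occurs early and longer fragments still signal. You must reduce k experimentally, and ongoing secretion means doing so during exposure.

Give the pieces 1 mM acetazolamide, a chitinase inhibitor, for 30 minutes. Then replace it with CO8 assay mix that also contains 1 mM acetazolamide, and read straight away. Fit inhibited and solvent-only series with their own blanks and maxima, and report both apparent EC50s. Match pH and use a non-chitin elicitor to check for side effects.

This protection strengthens Medicago bursts, but pea may differ. Track CO8 in timed bath samples by MALDI-TOF mass spectrometry, with and without inhibitor, and drop the inhibitor if untreated loss is negligible.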